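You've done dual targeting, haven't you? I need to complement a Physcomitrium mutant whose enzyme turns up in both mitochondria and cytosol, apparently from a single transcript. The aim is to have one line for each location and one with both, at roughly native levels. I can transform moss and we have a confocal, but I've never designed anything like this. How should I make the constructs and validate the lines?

I haven't done bench work, but my best bet is two in-frame start codons, with the first adding a mitochondrial presequence and the second giving cytosolic enzyme. Check with TargetP and a homologue alignment.

Make three constructs retaining the native leader: wild type for both locations, first start mutated for cytosol, and second start changed to leucine or isoleucine for mitochondria, avoiding near-cognate start codons, which means leucine is safer. If there's only one start, look for upstream noncanonical initiation, or delete the presequence for cytosol and substitute a strong, established one for mitochondria.

Put monomeric Citrine at the C terminus to leave import unobstructed. For native levels, knock into the endogenous locus by PEG transformation of protoplasts, using about 15 µg linear DNA with 1 kb homology arms. If that locus is unusable, use the native promoter at a neutral site.

Keep three independent lines per construct, checking both junctions, copy number and ploidy, since protoplasts can fuse. Compare expression with wild type by RT-qPCR and, if you have an antibody, western blot.

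Image young protonemata with 100 to 200 nM MitoTracker Orange, alongside untagged moss. Confirm by blotting fractions with compartment markers, because a pool too faint to see can still complement. Test rescue with the dual construct first, and switch to a small epitope tag if it fails.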